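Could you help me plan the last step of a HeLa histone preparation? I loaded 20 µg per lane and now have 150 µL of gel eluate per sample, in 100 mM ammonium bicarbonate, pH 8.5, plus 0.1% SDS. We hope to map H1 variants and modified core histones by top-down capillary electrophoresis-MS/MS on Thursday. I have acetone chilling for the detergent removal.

What catches my eye is the pH of 8.5. Base probably promotes acetone condensation, and the products can give histones a +98 Da ladder that you might read as modifications. Acetone precipitation may also cost you the H1 you want to map. Working colder or faster is no guarantee, so switch to trichloroacetic acid (TCA).

Add 50 µL of 100% (w/v) TCA to each sample, drop by drop, to reach 25%. Invert, allow 30 minutes on ice, and pellet at 10,000 × g for 10 minutes at 4 °C. Give the acidic pellet two 500 µL washes with your ice-cold acetone, each followed by 5 minutes at 16,000 × g and 4 °C. After 20 minutes of air-drying, dissolve in 100 µL of LC-MS water and dry under vacuum. Only then add 50 mM ammonium acetate, pH 9.

Support for this is mostly qualitative, so rehearse with a five-histone standard before Thursday. Look for retained H1, no new ladder, and adequate H4, which TCA recovers less well.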